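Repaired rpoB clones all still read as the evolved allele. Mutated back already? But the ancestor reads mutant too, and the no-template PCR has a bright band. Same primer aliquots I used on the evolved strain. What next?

This looks like PCR contamination rather than reversion, probably evolved-strain amplicon in the primers. With the ancestor reading mutant and a band in the blank, my clones may be fine.

1. I'll discard the primer aliquots, water and opened mix, then clean the bench and pipette exteriors with 10% bleach followed by water.
2. I'll test fresh reagents without template, using filter tips away from PCR products.
3. Once blanks are clean, I'll make fresh templates and sequence the clones, ancestor and evolved strain, handling that last.
4. If the band persists, I'll order primers outside the old amplicon, which can't amplify the carryover.

If clones still read mutant with a clean blank and a wild-type ancestor, the repair probably failed and I'll screen more.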